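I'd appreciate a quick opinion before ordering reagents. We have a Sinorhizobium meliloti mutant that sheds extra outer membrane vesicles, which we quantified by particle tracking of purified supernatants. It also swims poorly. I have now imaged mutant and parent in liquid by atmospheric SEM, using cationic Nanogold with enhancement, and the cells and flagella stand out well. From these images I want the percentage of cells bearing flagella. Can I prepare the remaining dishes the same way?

You are scoring flagella in these images, and enhanced gold shows filaments well, so carry on. An osmium, thiocarbohydrazide, osmium, uranium and lead counterstain becomes necessary when the images are used to count vesicles, which gold leaves faint. Your vesicle numbers come from a separate measurement.

Fix as before, label with 6 µM cationic Nanogold for 20 minutes, wash, enhance for 10 minutes and wash again. Image at 30 kV in about 10 mg/mL glucose, then divide flagellated cells by all cells scored for each strain and multiply by 100.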